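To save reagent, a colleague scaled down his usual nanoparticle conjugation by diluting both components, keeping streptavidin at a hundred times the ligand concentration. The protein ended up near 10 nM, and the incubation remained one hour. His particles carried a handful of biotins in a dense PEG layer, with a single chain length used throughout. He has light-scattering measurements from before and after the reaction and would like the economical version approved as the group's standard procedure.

The single chain length is the telling detail. With nothing lifting biotin above the brush, it is mostly inaccessible, and streptavidin may bind with k of only 10²–10³ M⁻¹s⁻¹. Preserving the ratio does not preserve loading, since the filled fraction is 1 − exp(−kCt), for protein concentration C and time t. An hour at 10 nM fills a few percent at best. Light scattering would miss that most particles are empty.

The useful economy is to shorten the background, for instance pairing 3 kDa PEG with 5 kDa biotin-PEG. Otherwise he should budget for micromolar protein.

Approval should depend on activity. Have him add each formulation gradually to stirred streptavidin at 10, 100 and 1,000 nM, going higher until the protruding version plateaus as a reference. After washing and matching particle numbers, he should measure initial sticking rates on biotin-coated glass, subtract blocked-glass rates, and exclude transport limitation. Assuming proportional capture, mean loading is m = N × (rate/reference rate), where N is saturated loading, and exp(−m) is the unloaded fraction.

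The slowdown is documented only narrowly, so he should also vary incubation time to see whether his sites eventually fill.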